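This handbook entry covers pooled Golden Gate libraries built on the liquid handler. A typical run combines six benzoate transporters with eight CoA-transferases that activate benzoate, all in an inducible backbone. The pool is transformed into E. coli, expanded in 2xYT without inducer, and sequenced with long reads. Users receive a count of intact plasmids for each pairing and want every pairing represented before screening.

Read counts reflect survival as well as assembly. Leaky expression and trace aromatics from yeast extract may lock CoA into benzoyl-CoA, eliminating active pairs, which deeper sequencing cannot restore.

1. Build a consumer, such as biphenyl synthase, into the backbone first, so that every pairing can recycle CoA.
2. Accept a slow enzyme and a larger vector, because only a trace flux needs clearing.
3. Verify uptake and activation in hits, because inactive variants also survive.
4. Compare pilot pools with and without the consumer, because the evidence is qualitative and the mechanism inferred.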